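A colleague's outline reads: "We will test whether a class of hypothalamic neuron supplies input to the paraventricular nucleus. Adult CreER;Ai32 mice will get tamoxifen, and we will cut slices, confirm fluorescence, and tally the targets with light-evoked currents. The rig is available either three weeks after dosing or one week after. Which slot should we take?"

Take the three-week slot. In young Nos1-CreER;Ai32 dorsal horn, modest light fails to fire labelled neurons at one week, and photocurrents are much larger at three. A similar lag would make your connected targets look unconnected. Adult hypothalamus may run on a different timetable, so add a direct check to the outline: patch fluorescent cells under your mapping light and count spikes to ten 5 ms pulses each at 0.1, 2 and 10 Hz. Begin mapping at 0.1 Hz, and tally negatives only once firing is confirmed.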